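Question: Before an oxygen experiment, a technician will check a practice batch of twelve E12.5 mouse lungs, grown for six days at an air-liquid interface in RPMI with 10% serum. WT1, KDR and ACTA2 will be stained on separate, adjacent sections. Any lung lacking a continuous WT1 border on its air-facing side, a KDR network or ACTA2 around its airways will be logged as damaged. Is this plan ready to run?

Model answer: Bleed-through between channels can be dismissed, since each marker has its own section.

The plan is nevertheless vulnerable, because it equates good health in culture with the appearance of tissue in vivo. A cell type can persist in an explant while one of its markers fails. Rules that overlook this turn normal specimens into rejects.

The technician is therefore likely to overcount damage, and to repeat dissections that were competently done.

The plan is not ready. At this culture age, WT1 and KDR are unreliable even in controls, for no established reason. The air-facing side offers no assurance of a mesothelial border, and substituting ALDH1A2 doesn't help, since it also fails. ACTA2 and EMCN remain usable.

Keep ACTA2, try EMCN for vessels, and validate each marker on independent day-six controls, with E14.5 lung stained in the same run. Unless WT1 passes, remove the border rule and log the mesothelium as not assessable. Tell scorers that absent, patchy or misplaced WT1 does not by itself mean poor technique, and confirm that blinded controls pass the revised criteria.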